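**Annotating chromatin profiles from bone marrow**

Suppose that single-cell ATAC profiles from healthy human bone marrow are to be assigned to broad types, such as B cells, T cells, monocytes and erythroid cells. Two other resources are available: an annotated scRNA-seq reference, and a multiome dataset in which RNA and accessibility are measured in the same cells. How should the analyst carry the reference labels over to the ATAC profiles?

Use the multiome dataset as a bridge, with gene activity (accessibility pooled by gene) as the ATAC input. In healthy human marrow, the usual input, peaks, misclassifies broad types more often in both Seurat bridge integration and partial least squares regression. A common convention is to count fragments over each gene body plus 2 kb upstream. Apply identical gene definitions and normalization to bridge and query cells. Pooling probably reduces noise, although this is unconfirmed, and peaks might instead need better tuning or a larger bridge. In either case, keep the bridge and default to gene activity.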